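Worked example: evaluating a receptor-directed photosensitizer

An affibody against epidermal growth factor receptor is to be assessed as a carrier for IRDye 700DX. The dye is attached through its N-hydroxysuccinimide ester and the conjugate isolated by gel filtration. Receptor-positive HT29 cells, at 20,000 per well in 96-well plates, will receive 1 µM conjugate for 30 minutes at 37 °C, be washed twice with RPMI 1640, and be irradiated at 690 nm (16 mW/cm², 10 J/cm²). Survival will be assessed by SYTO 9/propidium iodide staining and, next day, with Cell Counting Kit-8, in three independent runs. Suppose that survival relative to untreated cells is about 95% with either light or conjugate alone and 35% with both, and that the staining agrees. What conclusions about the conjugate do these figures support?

I want to know where the dye is when the light comes on. During labelling, it either attaches to the affibody or hydrolyses to the carboxylate. Gel filtration removes most of the free form, although separating a roughly 2 kDa dye from a small affibody may leave a little. Could that remainder stick to cells and kill them? IRDye 700DX is heavily sulfonated and very water-soluble, so unlike greasy photosensitizers it has little tendency to enter membranes. Even 10% contamination would mean only about 100 nM of a poorly retained dye for 30 minutes.

Then I follow the unbound material through the washes. If each exchange leaves roughly 5 to 10% of the liquid, 1 µM falls to about 10 nM or less. Singlet oxygen travels only a few hundred nanometres at most in water, so nearly all that is generated in the medium decays without reaching a cell. Neither free dye nor carryover is a plausible cause of this much killing. The effective material should be conjugate that is bound to or inside the cells.

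Finally, I consider whether the CCK-8 signal could fall through lost cells or slowed metabolism alone. The conjugate-only wells undergo the same washes and stay at 95%, and propidium iodide entry independently shows membrane damage. The two single treatments together would predict about 90% survival, far above the observed 35%.

I conclude that the conjugate is an effective light-dependent photosensitizer for HT29 cells, reducing viability by about 65% at 1 µM and 10 J/cm², with little toxicity from either component alone. Affibody-mediated delivery is the likeliest explanation. The figures do not themselves measure receptor selectivity, so that further claim would need competition with excess unlabelled affibody or a comparison with EGFR-negative cells.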